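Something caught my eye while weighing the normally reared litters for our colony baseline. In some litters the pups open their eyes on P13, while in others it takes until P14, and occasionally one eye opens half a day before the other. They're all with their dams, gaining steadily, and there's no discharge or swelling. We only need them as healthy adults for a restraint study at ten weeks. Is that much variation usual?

Yes, that's entirely usual. Mice and rats generally open their eyes at around P12 to P15, so P13 in some litters and P14 in others is well within the normal range. One eye opening half a day before the other is common too, because the lids separate gradually and needn't keep in step.

Much of the difference between litters is simply how age gets counted. Two litters recorded as born on the same day can be nearly 24 hours apart, and a daily check can turn a few hours into an apparent full day. Litter size and small differences in gestation length add a little more.

With steady weight gain and no discharge or swelling, there's nothing to treat and no reason to exclude any of them from the restraint study. Let the lids open by themselves, carry on weighing, and wean at your normal age. I'd only ask the vet to look if an eye were still shut at about P17, or became crusted, swollen, cloudy or noticeably small.

For the study at ten weeks, keep each animal's litter ID and spread littermates across the restraint and control groups, balanced by sex. It's also worth keeping handling similar across litters while you collect the baseline, since early handling can influence adult stress responses.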